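A bacterial geneticist might naturally assume that a mutation in an essential gene is tolerated if its carriers can still be sequenced after editing. However, damaged cells can linger for generations, probably on spare enzyme capacity, and an early count includes many that are on their way out.

A fly physiologist might assume that cholesterol has cured a hormone-deficient larva because it moults. Yet one moult can be all that it manages, probably on residual enzyme activity. Both investigators have accepted evidence that asks less of the system than their conclusion does.

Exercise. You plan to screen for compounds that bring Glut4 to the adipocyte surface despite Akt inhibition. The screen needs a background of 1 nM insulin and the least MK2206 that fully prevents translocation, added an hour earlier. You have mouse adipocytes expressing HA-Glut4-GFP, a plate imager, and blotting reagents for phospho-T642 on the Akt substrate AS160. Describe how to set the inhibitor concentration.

Solution. Sufficiency could be judged here from a relay signal or from the final event, and the easier test tends to overrate what a system can still do. Residual phosphorylation matches the lingering bacteria and the single moult, while translocation matches sustained growth and complete development. Trusting the band could push the dose too high and bury modest hits. The other two cases call for longer observation, but this one calls for a different measurement.

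MK2206 can shut down translocation while AS160 remains substantially phosphorylated. The cause has not been identified, and laboratories differ on the finding, so run a pilot. Starve cells for two hours, and give vehicle or half-log doses from 0.01 to 10 µM, followed by 30 minutes with or without insulin. Measure surface HA relative to GFP in three experiments. Adopt the lowest concentration leaving no more than 10% of the insulin response, probably near 1 µM, once you have shown that MK2206-resistant Akt2-W80A reinstates the response at that concentration.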